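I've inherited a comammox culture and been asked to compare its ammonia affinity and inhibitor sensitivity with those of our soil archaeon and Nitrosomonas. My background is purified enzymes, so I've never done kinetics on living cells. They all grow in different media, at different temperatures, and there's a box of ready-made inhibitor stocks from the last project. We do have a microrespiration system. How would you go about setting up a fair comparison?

I'd grow each organism in its own medium, then assay all three in one simple buffered mineral medium at a shared pH and temperature, say pH 7.5 and 30 °C if they tolerate it. Also measure each under its home conditions, which shows how much the compromise costs. If one loses most of its activity, as an acidophile would, compare at their own optima and say so.

Harvest just as ammonium runs out, concentrate gently by centrifugation or filtration, and check that activity survives. Test the buffer first, since some archaea are fussy. Confirm the inherited culture's identity and purity too, because heterotrophs also consume oxygen.

For affinity, use solvent-free medium, record background respiration, inject ammonium and fit rate against remaining substrate as it runs out. Expect 1.5 O2 per ammonium for the archaeon and Nitrosomonas, and 2 for comammox going fully to nitrate, but measure nitrite and nitrate because comammox can leak nitrite. Pulses of 10 to 20 µM are a good start for comammox, and somewhat more for the archaeon. Nitrosomonas often has a Km near 1 mM total ammonium, so oxygen runs out first and you need initial rates at separate concentrations, roughly 0.05 to 10 mM. Use three independent cultures each.

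Your constants will be apparent, whole-cell values. Report Km as both total ammonium and free ammonia, along with Vmax per protein and Vmax/Km, which best reflects performance when ammonia is scarce.

Make fresh inhibitor stocks, keeping the old box for range finding, as both concentrations and solvents are uncertain. DMSO and alcohols can affect ammonia oxidation, so use water where possible, and otherwise keep solvent constant and as far below 0.1% as you can. Even 0.1% DMSO can lower both Km and Vmax in Nitrosomonas while growth and Vmax/Km look normal, so don't reuse solvent controls for affinity. The effect varies between labs and may not apply to the other two, so compare full ammonium curves with and without solvent for each organism.

Run seven or eight inhibitor doses in glass vials, with equal exposure times, similar biomass and ammonium at the same multiple of each Km where practical. Follow nitrite plus nitrate over time, since many inhibitors act progressively. Allylthiourea and PTIO make useful controls, generally hitting Nitrosomonas and archaea harder, respectively. Finally, bracket each day with uninhibited runs, because cells drift much faster than enzymes.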